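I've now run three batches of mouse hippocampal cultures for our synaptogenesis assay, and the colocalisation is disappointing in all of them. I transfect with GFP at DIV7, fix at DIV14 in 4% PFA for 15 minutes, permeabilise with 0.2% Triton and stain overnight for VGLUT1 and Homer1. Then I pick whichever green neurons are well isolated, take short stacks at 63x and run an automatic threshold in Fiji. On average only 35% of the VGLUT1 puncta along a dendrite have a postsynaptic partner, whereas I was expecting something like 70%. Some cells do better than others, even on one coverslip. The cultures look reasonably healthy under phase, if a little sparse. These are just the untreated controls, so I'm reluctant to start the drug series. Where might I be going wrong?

My first suspect is the analysis, with young, sparse cultures adding a real shortfall. Your fixation and permeabilisation are standard.

Before growing anything, hand-score about 100 VGLUT1 puncta in raw stacks from your best and worst cells. If you see Homer1 partners that Fiji missed, it's the analysis. If they're absent beside other crisp Homer1 puncta, think immaturity. If Homer1 is weak everywhere, look at the staining.

- Automatic thresholds shift with each image's background and lose dim puncta, which could also explain the variation between cells. Subtract background and use a spot detector such as ComDet with fixed settings per batch. Accept centres within about 0.5 µm, since the markers sit side by side. If you mask with GFP, include the spines, and remember that nearby boutons may contact untransfected dendrites.
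- Sparse cultures mature slowly, and at DIV14 many VGLUT1 puncta can be transport packets or nascent boutons. Choosing isolated neurons favours the least mature patches. Try around 30,000 to 50,000 cells per cm², or a glial feeder layer, and select pyramidal cells by a fixed sampling rule.
- Transfection may be stressing some neurons. If the brightest cells score worst, or untransfected neighbours do better, reduce the DNA or use sparse viral labelling.
- Homer1 may be labelling only some of the synapses. Titrate the antibody and compare it with PSD-95 on sister coverslips, trying a 10 minute fix as well.

For the next batch, plate at your current density and double it, then fix each at DIV14 and DIV18 to 21. Image about ten cells per condition across three coverslips, and rotate one channel by 90 degrees to measure chance pairing.

Don't make 70% the condition for starting the drugs, because that figure depends heavily on age and scoring method. Paired puncta per 10 µm of dendrite is a better synaptogenesis readout, and once it is reproducible across batches and well above chance, go ahead.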